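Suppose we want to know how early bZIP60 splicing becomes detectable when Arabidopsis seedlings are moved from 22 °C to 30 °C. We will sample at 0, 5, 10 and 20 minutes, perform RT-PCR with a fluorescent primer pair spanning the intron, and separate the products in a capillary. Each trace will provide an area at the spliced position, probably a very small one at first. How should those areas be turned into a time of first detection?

Choosing the first visible peak could put the onset at time zero even if nothing had been spliced. The observed area, A, has two contributions: true spliced product, S, and a faint background, G, that appears without splicing. In the linear range, A = S + G.

To isolate G, we need a template for which S is zero. Fresh genomic DNA is such a template, and it still gives the peak. For its G to represent our samples, we match its input to their unspliced template and use the same PCR conditions and capillary run. A no-template reaction must lack the peak, or we clean up and repeat.

Let the genomic replicates have mean g and standard deviation s. If they are stable, S is estimated by A − g. This step assumes equal background from DNA and cDNA, so IRE1 double mutant cDNA, if available, should give about zero.

Because G scatters, a slightly positive difference is insufficient, and we require A > g + 3s. We report the earliest time meeting that condition, and mark earlier times as "not detected above background."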